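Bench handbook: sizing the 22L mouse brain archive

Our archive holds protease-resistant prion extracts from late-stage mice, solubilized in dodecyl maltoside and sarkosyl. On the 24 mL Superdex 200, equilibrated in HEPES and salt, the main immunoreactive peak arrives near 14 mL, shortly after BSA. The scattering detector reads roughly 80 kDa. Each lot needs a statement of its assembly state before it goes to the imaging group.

1. **Size the load and peak by velocity sedimentation.** Large prions apparently adsorb to Superdex until trailing micelles release them, mimicking small proteins. Use sucrose or iodixanol gradients, one containing detergent, alongside monomer and size standards. Match sample density to the gradient top to avoid concentration and reaggregation at an interface. Small oligomers remain near the top.

2. **Assay the entire column run.** Collect from before the void until well past the micelles. Label tubes only by volume, because their order may not reflect size.

3. **Inject detergent alone at the sample's concentration.** If the scattering peak recurs, do not attribute its mass to protein. Micelle concentration is (total detergent − critical micelle concentration) / aggregation number, and may exceed particle concentration ten thousandfold.

4. **Repeat with both detergents in the running buffer.** A shift to about 9–13 mL suggests adsorption, so do not assume reassembly.

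5. **Assay before and after 300 kDa ultrafiltration.** Seeding activity may drop thousands of times if particles are large. This is only supporting evidence, since membranes also bind protein.

6. **Estimate mass without a gradient.** Spin samples and standards at several forces for a fixed time. Find the force giving a top-to-bottom supernatant concentration ratio of 0.5. Fit log mass against log force for the standards and extrapolate. Elongation and bound lipid probably make the answer low.

7. **Report the sedimentation bound when methods conflict.** Include source, stage and standards, because all affect the answer. Lots like ours are usually hundreds of kilodaltons to megadaltons, although minor oligomers are not excluded. Early-infection or freshly amplified material can be predominantly small. Mark unchecked lots from this archive "size undetermined, probably large multimers".

8. **Check every lot afresh.** The release mechanism is inferred, elution varies somewhat with strain, and experience in other laboratories is mixed.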